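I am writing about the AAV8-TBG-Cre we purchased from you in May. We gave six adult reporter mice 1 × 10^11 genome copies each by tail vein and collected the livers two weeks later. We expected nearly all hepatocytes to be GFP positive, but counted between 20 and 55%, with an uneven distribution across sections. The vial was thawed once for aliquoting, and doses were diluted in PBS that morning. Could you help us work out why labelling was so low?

The most likely explanation is that less active vector reached the liver than intended. You are right to expect nearly complete labelling, as 1 × 10^11 genome copies and two weeks are normally sufficient. We would consider these causes in order:

1. The injections may have been incomplete. Partial tail vein misses are common and would explain the spread between mice. Warm the tails, inject about 100 µl, and note any resistance or blanching. Retro-orbital injection is a good alternative if your protocol allows it.

2. Vector may have been lost in handling. Dilute AAV sticks to plastic in plain PBS, so include 0.001% Pluronic F-68, use low-binding tubes and dilute just before dosing. One thaw for aliquoting is unlikely to matter if the aliquots were stored at −80 °C.

3. GFP may be under-reporting recombination. Native signal can be weak against liver autofluorescence, and uneven fixation makes it patchy. Stain with anti-GFP and count HNF4α-positive cells across several lobes, since roughly 40% of liver cells are not hepatocytes.

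4. The reporter may be partly silenced. Randomly inserted reporters such as Z/EG can fail to express or recombine in some adult cells, even if they work with embryonic Cre. This varies by line and tissue, so it needs checking in liver.

5. The dose may be marginal for these animals or this lot. Females generally transduce less well, heavy mice receive less per gram, and low lot potency is also possible.

The quickest check is anti-GFP staining of your existing sections. If nearly all hepatocytes stain, the problem is detection. Otherwise, measure vector genomes by qPCR in any remaining liver. Widely varying copy numbers that track labelling suggest injection, whereas uniformly low numbers suggest handling or the lot. If numbers are high, give a ROSA26-targeted reporter such as Ai14 the same dose. Nearly complete labelling there would implicate your reporter.

Before another full cohort, we suggest comparing 1 × 10^11 and 3 × 10^11 genome copies in two or three mice each, using a fresh aliquot and the changes above.

Please send us the lot number, storage details, reporter strain, and the animals' sexes and weights, and keep an aliquot for retitring. If well-delivered doses still underperform in a reliable reporter, the next step is a comparison with a different lot.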